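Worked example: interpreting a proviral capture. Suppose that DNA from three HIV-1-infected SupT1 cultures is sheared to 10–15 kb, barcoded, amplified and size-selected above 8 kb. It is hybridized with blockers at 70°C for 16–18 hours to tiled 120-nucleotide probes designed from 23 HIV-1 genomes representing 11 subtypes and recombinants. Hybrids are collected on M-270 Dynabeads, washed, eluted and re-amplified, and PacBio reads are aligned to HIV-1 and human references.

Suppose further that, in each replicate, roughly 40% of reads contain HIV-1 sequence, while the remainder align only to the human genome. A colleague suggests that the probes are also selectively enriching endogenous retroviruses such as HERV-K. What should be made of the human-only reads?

Capture at 70°C requires long, well-matched duplexes. Could HERV-K form them? It shares retroviral gene organization with HIV-1, but its nucleotide sequence is far too divergent, and including more HIV-1 subtypes does not close that gap.

Meanwhile, at roughly one provirus per cell, only a few input fragments per million contain HIV-1. Reaching 40% represents roughly 100,000-fold enrichment, so minute carryover of human DNA readily supplies the remainder. Some of those long reads will contain endogenous retroviral sequence simply because it makes up about 8% of the genome.

The human-only reads are ordinary nonspecific background. Set them aside and map integrations from reads spanning virus–host junctions.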